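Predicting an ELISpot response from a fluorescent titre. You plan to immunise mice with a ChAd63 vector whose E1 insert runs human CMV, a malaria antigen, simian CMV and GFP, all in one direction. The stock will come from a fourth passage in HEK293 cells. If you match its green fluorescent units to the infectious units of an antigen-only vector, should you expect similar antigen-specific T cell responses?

Be prepared for a much weaker response. With this promoter arrangement, ChAd63 can lose nearly all of its upstream gene within three passages, probably through recombination between the related promoters. Counting green cells tells you nothing about whether the antigen is still present, so matched titres may conceal very different antigen doses.

Before injecting, extract DNA from the purified fourth-passage virus. Digest it alongside the parental plasmid with enzymes that release the antigen gene. A faint antigen fragment accompanied by new bands shows rearrangement. Identical patterns rule out major loss, though a small deleted population could remain.

To establish the antigen dose, measure antigen and backbone copies by quantitative PCR. Divide the antigen/backbone ratio of the virus by that of the plasmid. This gives the fraction of genomes that still carry the antigen.

If loss is substantial, sequence the junction to see whether the promoters have fused, and replace the stock. ELISpot does not require GFP in the same cells, so use the antigen-only vector, titrating in a separate GFP vector if you need a marker.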